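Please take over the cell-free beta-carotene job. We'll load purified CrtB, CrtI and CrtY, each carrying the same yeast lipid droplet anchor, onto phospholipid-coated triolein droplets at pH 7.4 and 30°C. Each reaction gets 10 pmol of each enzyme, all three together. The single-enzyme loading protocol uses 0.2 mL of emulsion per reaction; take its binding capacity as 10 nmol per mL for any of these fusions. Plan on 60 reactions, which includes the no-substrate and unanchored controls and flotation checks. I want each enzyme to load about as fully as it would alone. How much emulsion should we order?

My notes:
The single-enzyme protocol scaled to 60 reactions comes to 12 mL. What I need to work out is whether putting three enzymes on the same droplets calls for more, since they share an anchor and will be drawing on the same surface.

At 10 nmol per mL, 0.2 mL holds 2 nmol, which is 2,000 pmol. I'm adding 30 pmol altogether, so that's 1.5% of capacity, against 0.5% for one enzyme alone. Even with everything bound, the free surface only drops from 99.5% to 98.5%. The fraction of each enzyme that loads depends on its affinity and the available surface, so it should shift by about one percent at most. A weakly binding fusion would be just as weak alone. Tripling the emulsion would buy me practically nothing.

Could bulk make the three together worse than that sum suggests? CrtI may oligomerize, and the fusions differ in size, but the capacity I've been given applies to any of them. Even if each took up five times its allotted room in the mixture, more than 90% of the surface would stay open. That also disposes of order of addition, because the first enzyme to arrive can't come close to shutting out the others.

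Then there's the chemistry itself. Phytoene, lycopene and beta-carotene will partition into the triolein, but they should sit mainly in the core, leaving the phospholipid surface available to the anchors. Because those intermediates barely cross water, extra droplets would, if anything, dilute them and spread the enzymes farther apart. I have no reason there to raise the volume either.

The no-substrate and unanchored controls and the flotation checks are already inside the 60, so the only addition is ordinary allowance for emulsion left on tips and tube walls. Another 3 mL covers that comfortably. I'm confident competition will be negligible with this much spare surface. I'll keep 0.2 mL per reaction and order 15 mL.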